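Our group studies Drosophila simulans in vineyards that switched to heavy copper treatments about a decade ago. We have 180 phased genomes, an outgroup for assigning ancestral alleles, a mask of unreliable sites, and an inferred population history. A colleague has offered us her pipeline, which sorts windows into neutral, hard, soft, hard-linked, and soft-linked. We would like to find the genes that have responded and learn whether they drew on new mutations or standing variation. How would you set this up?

The change that matters most is teaching the pipeline about sweeps still in progress, which are plausible after a decade. If every training sweep has fixed, a hard sweep caught midway will usually be labeled linked, however well centered it is. Its leftover diversity rarely earns it a soft label. It probably just looks like the shoulder of a finished sweep, with one frequent haplotype on a varied background. Unfinished soft sweeps, meanwhile, often pass as neutral. Both your gene list and your tally of origins would suffer.

1. Keep her five categories and add partial hard, partial soft, partial-hard-linked, and partial-soft-linked. Generate around 2,000 replicates of each under your flies' history.
2. Cut each region into 11 subwindows. Put selection in the sixth, or in a randomly chosen other subwindow for linked categories.
3. End partial sweeps at frequencies sampled uniformly from 0.20 to 0.99. Start soft sweeps at frequencies no higher than 0.20.
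4. Mask the simulations as you mask your data, and misassign ancestral alleles at your estimated rate.
5. Calculate diversity, frequency-spectrum, and linkage statistics together with summaries of iHS and SAFE. Avoid relying on iHS alone for position.
6. Normalize each statistic over the subwindows, stack related ones in neighboring rows, and fit a convolutional network.
7. Run reserved simulations through this network and a five-class one, tabulating true against predicted labels without merging types or positions.

Take that last step seriously, because the approach rests on single-population mosquito simulations and experience elsewhere is uneven. I would expect you to regain most partial hard sweeps and sacrifice little on the familiar categories. Some will be confused with adjacent windows, and perhaps half of partial soft sweeps will still be mislabeled. Be cautious where diversity is very low, and examine candidates for balancing selection or introgression, which can also attract partial-sweep calls.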